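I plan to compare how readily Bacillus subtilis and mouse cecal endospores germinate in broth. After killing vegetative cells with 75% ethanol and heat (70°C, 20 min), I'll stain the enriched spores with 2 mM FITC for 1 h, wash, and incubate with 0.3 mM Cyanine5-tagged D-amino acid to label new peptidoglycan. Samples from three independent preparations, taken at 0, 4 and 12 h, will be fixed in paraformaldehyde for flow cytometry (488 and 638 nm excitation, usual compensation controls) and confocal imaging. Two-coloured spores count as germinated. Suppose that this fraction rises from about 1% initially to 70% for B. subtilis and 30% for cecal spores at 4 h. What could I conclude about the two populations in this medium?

FITC marks accessible amines on any particle, while the Cyanine5 probe reports peptidoglycan synthesis or remodelling. A two-coloured spore has therefore progressed beyond initial germination towards outgrowth.

Spore autofluorescence could in principle imitate labelling, but it is generally weak beside such heavy FITC staining and weaker still in the far red. If nothing germinated, the double-positive fraction should stay near its initial 1%. Autofluorescence would have to rise enormously during incubation to produce 30% or 70%, which is implausible.

Killed vegetative cells could hide germination by taking up FITC and swelling the cecal denominator. To explain the whole gap, they would have to make up nearly 60% of gated cecal events, with almost none in the B. subtilis sample. That requires poor enrichment, which the planned imaging should readily expose. Coat shedding could also remove outgrown cells from the two-coloured gate, but this probably affects fast-growing B. subtilis most, narrowing the gap and making 12 h less informative than 4 h.

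Both populations therefore contain spores that germinate and begin making cell wall, and B. subtilis does so more readily under these conditions, with roughly twice the labelled fraction at 4 h, provided the images confirm that the counted particles are mainly spores. The unlabelled cecal spores need not be dead. They are a mixture of species, many anaerobic, that may need longer, other germinants or different conditions for outgrowth, so the ranking applies to this broth and incubation.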